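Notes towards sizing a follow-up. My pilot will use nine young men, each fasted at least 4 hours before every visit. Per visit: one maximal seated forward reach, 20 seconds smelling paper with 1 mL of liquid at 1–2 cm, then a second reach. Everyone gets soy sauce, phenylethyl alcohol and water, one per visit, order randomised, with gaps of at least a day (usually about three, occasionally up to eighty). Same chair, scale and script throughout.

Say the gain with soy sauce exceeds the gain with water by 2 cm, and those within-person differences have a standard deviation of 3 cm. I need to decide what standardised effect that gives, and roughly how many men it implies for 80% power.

The usual paired calculation assumes one independent, roughly normal difference per person, with a standard deviation belonging to those differences. Here each man supplies a continuous soy-minus-water difference in gain, and the 3 cm describes exactly that quantity, so no further correlation adjustment is needed.

A crossover also relies on earlier visits leaving later responses largely unchanged. Practice or lingering odour effects could shift reach, but a 20-second smell is unlikely to act a day later, and each visit has its own baseline, which removes shifts in starting flexibility even across eighty days. Practice would have to alter the within-visit gain and line up with soy visits to create 2 cm. Randomised order makes that unlikely, and any scatter it adds is already in the 3 cm.

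The calculation also treats the effect as known, whereas nine men give a standard error of 1 cm and a 95% interval of roughly −0.3 to 4.3 cm. This affects how much margin is prudent, while leaving the method sound.

The standardised paired effect is therefore dz = 2/3, or about 0.67. For 80% power at two-sided 5% significance, the normal approximation gives (2.80/0.667)², or about 18, and allowing for the t distribution gives about 20 men completing both conditions. Recruiting 24 would cover some dropout and balance the six possible orders. If a true difference of only 1.5 cm would still be worth detecting, about 34 completers are needed.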